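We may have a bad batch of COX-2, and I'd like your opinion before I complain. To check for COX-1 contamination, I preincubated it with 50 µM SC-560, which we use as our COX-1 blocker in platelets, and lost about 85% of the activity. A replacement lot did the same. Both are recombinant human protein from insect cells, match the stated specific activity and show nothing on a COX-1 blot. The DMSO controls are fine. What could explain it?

Your COX-2 is probably fine, and the SC-560 concentration is too high. It is selective for COX-1 only at low concentrations, with IC50 values of roughly 10 nM for COX-1 and 6 µM for COX-2. At 50 µM, you would expect to lose about 85 to 90% of the activity of pure COX-2, which is what you saw. Platelets wouldn't reveal this because their activity is essentially all COX-1.

Two matching lots, the correct specific activity and a clean blot all support that, and insect cell expression offers no real source of COX-1.

To confirm it, titrate SC-560 from 1 nM to 100 µM, keeping DMSO, preincubation time and arachidonate constant, since apparent potency depends on the conditions. Clean COX-2 should give a single transition in the micromolar range, whereas contamination would add a nanomolar step. For a quicker check, use 100 to 300 nM, which should block COX-1 while largely sparing COX-2. Run purified COX-1 alongside if you have it. For future lots, test near the geometric mean of the two IC50 values in your own assay, where the enzymes are easiest to tell apart.

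If that leaves any doubt, preincubate with about 1 µM celecoxib, which should remove most of the activity. I wouldn't complain to the supplier on this evidence.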